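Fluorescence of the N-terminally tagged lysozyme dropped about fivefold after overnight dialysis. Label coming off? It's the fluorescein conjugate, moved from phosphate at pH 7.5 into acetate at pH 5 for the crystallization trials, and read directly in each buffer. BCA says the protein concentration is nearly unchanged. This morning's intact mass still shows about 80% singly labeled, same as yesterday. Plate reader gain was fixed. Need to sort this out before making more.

No, the label is still on, since the intact mass is unchanged at 80% singly labeled. This is fluorescein's pH dependence. Its bright dianion has a pKa near 6.4, so at pH 5 it both absorbs less near 490 nm and emits less efficiently. A fivefold drop fits.

To confirm, I'll dilute equal amounts of the dialyzed sample and any retained original tenfold into 100 mM phosphate at pH 7.5, then read them together. The signals should match almost immediately. Without any original, I can compare dilutions into phosphate and acetate. If recovery is only partial, I'll check the final pH, then spin the sample and look for aggregates.

There's no need to make more, and this batch can go into the trials. For quantitation, I'll always read aliquots in the same buffer at pH 7.5 to 8. Dye absorbance needs the same treatment, because the usual extinction coefficient doesn't apply at pH 5.

If I need bright fluorescence in the drops, I'll use Alexa Fluor 488 or ATTO 488 next time, as both stay bright at this pH. For simply spotting crystals, the present conjugate is probably enough, and mixing around 1% into unlabeled lysozyme would save material and disturb packing less.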